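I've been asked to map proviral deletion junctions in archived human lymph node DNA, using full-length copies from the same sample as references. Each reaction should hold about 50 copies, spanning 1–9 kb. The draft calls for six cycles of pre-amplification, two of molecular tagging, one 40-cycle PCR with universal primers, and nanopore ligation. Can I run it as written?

Long and short molecules will share one tube through a great many doublings. It is tempting, with any such contest, to guess each side's rate, compound the difference, and declare the slower side doomed. That treats the rates as fixed properties of the competitors, when they may depend on how the contest is run.

Reasoning that way, I'd decide that my full-length references can't survive beside the deleted copies, and spend archive DNA on separate size fractions. That would be too pessimistic. Yet I have no grounds to trust one unbroken run to supply a library either. What I should change is the schedule.

Forty cycles taken as four purified rounds of ten yield enough for ligation and retain products of 0.7–10 kb. Fresh reagents and the loss of primer artifacts are probably why. I'll amplify all the tagged material, extending for ten minutes at 65°C. After each round I'll clean with 1.0× beads and elute in 30 µl, with 10 µl going into new mix for the next. I'll keep the sizes together unless the gel shows that the long products are gone.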